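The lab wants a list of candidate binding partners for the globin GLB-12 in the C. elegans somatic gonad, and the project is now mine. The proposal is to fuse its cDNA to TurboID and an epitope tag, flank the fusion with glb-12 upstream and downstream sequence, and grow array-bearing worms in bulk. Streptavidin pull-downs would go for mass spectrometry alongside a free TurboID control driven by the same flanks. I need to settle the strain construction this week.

I should add the native glb-12 introns to both injection mixes, bait and control alike. These flanks won't drive somatic gonad expression from an array without them, and both constructs lack them. A pull-down would still return proteins, including naturally biotinylated ones, so I could end up with a respectable-looking list that says nothing about GLB-12's neighbours in the gonad.

Three short genomic PCRs will do: the first intron, the second and third together, and the fourth. At 2 ng/µL each, both the individual and combined amounts lie within 2–6 ng/µL. Each enzyme construct goes in as a linear PCR product at 25 ng/µL. Whether or not enhancers turn out to be responsible, separate fragments give usable expression, and I avoid recloning.

For each construct I'll also inject a mix lacking fragments, holding total DNA constant, then stain for the tag in about ten animals from each of three lines per mix. Only bait and control lines with staining in the somatic gonad will go into bulk culture.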